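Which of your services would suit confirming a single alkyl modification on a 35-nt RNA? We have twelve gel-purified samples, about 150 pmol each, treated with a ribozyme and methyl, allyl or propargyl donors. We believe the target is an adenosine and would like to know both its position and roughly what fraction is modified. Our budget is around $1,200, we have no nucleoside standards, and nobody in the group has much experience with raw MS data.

The best fit is intact-mass LC-MS on all twelve samples, followed by RNase digestion and LC-MS/MS mapping on one good sample per donor. Neither needs nucleoside standards.

1. Intact analysis uses about 20 to 30 pmol and shows addition of methyl (+14.02 Da), allyl (+40.03 Da) or propargyl (+38.02 Da). If adenosine N3 is alkylated, the ring can open (18.01 Da heavier) and then deformylate during gel purification. Propargyl would then read +28.03 Da, while methyl and allyl convert only partly, to +4.03 and +30.05 Da. We'd count all three forms as modified and include them in mapping. Comparing modified and unmodified signals gives an approximate fraction, although gel purification may have changed it from the reaction yield.
2. Mapping uses about 50 to 100 pmol and usually locates the nucleotide. We'd check your sequence first to see whether RNase T1 gives a unique, suitably short fragment or another enzyme is needed.
3. Request an interpreted report with positions, percentages and annotated spectra, so nobody has to handle raw data.

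We'd need to confirm the price in a quote. If it exceeds $1,200, I'd keep all twelve intact measurements and map only the most important product, leaving the other sites provisional. Nucleoside analysis is worth adding later if you need to know which atom is alkylated, but that generally requires standards.

Please send the sequence, end chemistry, donor list and purification conditions first. Samples should then come desalted and frozen in water, with untreated RNA included in the quote as a control. Avoid potassium salts, because their adducts closely mimic propargylation.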